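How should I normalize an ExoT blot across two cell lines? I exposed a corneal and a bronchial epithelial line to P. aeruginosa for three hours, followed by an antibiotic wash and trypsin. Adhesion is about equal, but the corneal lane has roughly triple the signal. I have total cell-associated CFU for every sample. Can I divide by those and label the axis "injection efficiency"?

First find out where the bacteria are. Your CFU combine surface and internal bacteria, and lines that bind equally can engulf very different numbers. Effector held or released by engulfed bacteria survives trypsin, so uptake alone might produce your threefold difference.

Set up chamber slides with the blot's medium, dose and duration, plus an earlier time before cells round. Apply an antibacterial surface antibody to unpermeabilized cells. Then fix, permeabilize and label every bacterium in a second color, also staining ExoT and actin. Bacteria lacking the first color are inside. Score about 150 cells per condition across independent experiments.

Now calculate three corneal-to-bronchial ratios: band intensity, internal bacteria per cell and external bacteria per cell. If the first resembles the second, label your axis "cell-associated ExoT" and show uptake beside it. Dividing by external counts would leave the internal contribution in place. If uptake is similar or negligible, injection remains a reasonable reading.

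Recount for each strain, because effectors themselves alter uptake. A match is only correlative and cannot exclude an additional difference in injection.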